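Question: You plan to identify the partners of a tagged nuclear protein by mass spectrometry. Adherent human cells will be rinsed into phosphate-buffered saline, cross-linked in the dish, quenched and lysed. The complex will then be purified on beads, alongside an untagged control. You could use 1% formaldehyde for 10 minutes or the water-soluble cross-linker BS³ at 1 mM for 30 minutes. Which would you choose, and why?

Model answer: Amines in the culture medium could consume either reagent, but the rinse removes them. A subtler issue is that natural associations will be inferred from chemically joined material. Where molecules wander freely during treatment, joining can create clusters that never existed before. Thus 1% formaldehyde can aggregate purified proteins and disrupt their assemblies within 10 minutes, and BS³ at 1-10 mM is the better choice for preserving their shape.

In this plan, though, purification follows quenching. The reaction takes place inside intact cells, which tolerate the standard dose, probably because crowding restrains their proteins. The limits for purified solutions therefore do not apply. Moreover, BS³ is charged and does not cross intact membranes, so it would miss a nuclear target.

I would use 1% formaldehyde for 10 minutes, quench, and purify as usual.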